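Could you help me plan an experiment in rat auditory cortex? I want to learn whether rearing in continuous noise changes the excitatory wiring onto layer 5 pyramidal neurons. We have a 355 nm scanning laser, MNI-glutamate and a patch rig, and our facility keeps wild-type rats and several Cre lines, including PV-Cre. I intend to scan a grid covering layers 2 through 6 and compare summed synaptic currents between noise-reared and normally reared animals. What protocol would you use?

Use the PV-Cre rats so you can switch off parvalbumin (PV) interneurons during each flash. Uncaged glutamate fires them before their excitatory neighbors, apparently preventing some of those neighbors from spiking. Ordinary maps therefore miss a layer-dependent share of input, and a rearing effect on inhibition could look like rewiring. Clamping at chloride reversal won't fix this. GABA-B antagonists spare the fast inhibition, and GABA-A antagonists produce epileptiform discharges.

Inject both groups with Cre-dependent halorhodopsin (eNpHR3.0) virus 2–4 weeks before slicing. Expect only 0.5–1 mm of spread, and verify that it covers your whole grid.

Work at room temperature in ACSF containing 100 µM MNI-glutamate, 50 µM D-AP5, and calcium and magnesium at 2 mM each. Hold cells around −60 mV with a cesium gluconate internal. Begin with 50 mW UV pulses of 0.3–0.8 ms, delivered every 5 seconds in pseudorandom order at 100 µm spacing.

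Fit a yellow-reflecting, UV-passing dichroic for full-field 593 nm illumination. Turn it on 7 ms before the flash and off 60 ms after. Most importantly, raise its intensity until labeled PV cells, recorded cell-attached, no longer spike to uncaging. Then collect light-on and light-off maps from every neuron.

At each site, add the amplitudes of EPSCs starting 3–25 ms after the flash, excluding earlier direct responses, and subtract spontaneous rate × mean amplitude × 22 ms. Compare groups using the light-on maps, and give on/off ratios for every layer. If you normalize by presynaptic spikes, count them under the same lighting.

Validate near −5 mV, where IPSCs starting at 2–10 ms should drop substantially while later ones mostly persist. EPSC rates still elevated much beyond 10 ms suggest polysynaptic activity.

This approach rests on limited mouse somatosensory data and an inferred mechanism, so pilot it in your rats. Incomplete opsin expression, other interneurons and severed axons mean that even light-on maps are lower bounds.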